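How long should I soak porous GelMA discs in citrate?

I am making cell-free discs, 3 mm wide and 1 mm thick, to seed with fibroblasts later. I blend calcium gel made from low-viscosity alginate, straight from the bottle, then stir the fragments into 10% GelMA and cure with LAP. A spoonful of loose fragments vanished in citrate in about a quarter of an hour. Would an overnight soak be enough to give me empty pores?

Best answer: Shorten the alginate chains before you make the fragments, and then soak for two days. Citrate takes away the calcium, but the polymer still has to diffuse out. Low-viscosity alginate can be around 170 kDa and can remain after days of washing, probably because the GelMA mesh holds it back. Your loose fragments faced no such barrier.

Stir a covered 20 mg/mL solution at 80 °C for three days, aiming for about 16 kDa. Dialyze against water in 3.5 kDa tubing, since 12–14 kDa tubing may lose your product, and freeze-dry. Redissolve at 20 mg/mL, gel in 13 mg/mL calcium chloride, and blend and cast as before. Leach in 55 mM sodium citrate in PBS at 37 °C for 48 hours, then rinse well before seeding.

Results vary between labs, and the evidence is qualitative, so check your own discs. Make some with fluorescein-labeled alginate, both heated and unheated, and image their centers before and after leaching. If the heated version still glows, soak longer and measure its chain length.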